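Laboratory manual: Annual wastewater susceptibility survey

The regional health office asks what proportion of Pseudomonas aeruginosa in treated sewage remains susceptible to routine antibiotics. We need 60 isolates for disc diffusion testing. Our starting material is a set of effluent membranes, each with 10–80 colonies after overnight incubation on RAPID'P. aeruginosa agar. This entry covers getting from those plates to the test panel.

1. Pick brown and brown-tinged colonies along with blue and green ones. Most of the target population shows some brown. A strictly blue or green selection would yield mainly other bacteria and leave the survey resting on a small minority of the P. aeruginosa present.
2. Take about 90 colonies, or 1.5 per isolate required, because only around two thirds will be the right species.
3. Transfer them straight onto the same selective agar, with at most eight streaks per plate, and hold at 41.5 °C for 21 ± 3 hours. Many background organisms manage on a membrane but fail on the bare medium.
4. Retain streaks that come up blue, green or brown. Losing about one in four is normal and costs hardly any P. aeruginosa, while saving identification fees.
5. Identify the survivors by MALDI-TOF before disc testing. Some other species remain, and their susceptibilities would distort the reported proportion.
6. Divide picks by confirmed isolates in the first batch, and use that ratio thereafter. The planning figures have limited support and may differ at our plant.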